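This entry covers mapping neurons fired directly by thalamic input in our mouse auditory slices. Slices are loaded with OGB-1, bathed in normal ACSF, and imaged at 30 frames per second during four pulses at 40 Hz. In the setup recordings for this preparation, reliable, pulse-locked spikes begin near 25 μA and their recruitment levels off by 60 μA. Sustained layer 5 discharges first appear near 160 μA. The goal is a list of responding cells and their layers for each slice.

Stimulating below the threshold for network bursts, or UP states, loses direct targets when bursts begin at lower currents than short-latency spikes do. Such slices need strong input with the network suppressed by high-divalent ACSF. Here, direct recruitment levels off far below the burst threshold, so map in normal ACSF at a moderate current.

1. Place the imaging field over the largest early layer 4 field response, because this marks the strongest thalamic input.
2. Record from layer 5 throughout, filtering at 0.5–3 kHz. Sustained multiunit firing identifies any stray UP state that would contaminate a trial.
3. Set the current to about 70 μA and confirm that the train gives pulse-locked spikes without a lasting discharge. This setting lies on the recruitment plateau with ample margin, but individual slices and electrode placements vary.
4. Collect at least nine trials without UP states and average them. Single-spike signals are small, and averaging lifts them above the noise.
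5. Score a cell as responding when its ΔF/F exceeds three baseline standard deviations over roughly 130 ms, and note its layer. A fixed criterion keeps slices comparable. A sparse map is expected and is no reason to increase the current.
6. Make cell-attached recordings from a few imaged cells to measure sensitivity. Neurons that fire on every trial should nearly always be detected, whereas roughly a third of those firing on half the trials may be missed.
7. Patch a subset of responders and look for latencies below 10 ms with jitter below 1 ms. Imaging alone is too slow to establish that a response is monosynaptic.
8. Apply CNQX plus APV last and remove any cells that keep responding. Firing that survives the block of excitatory transmission points to antidromic activation.
9. Save the cell list with the current and the layer 5 traces, so that others can verify that the network stayed quiet.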